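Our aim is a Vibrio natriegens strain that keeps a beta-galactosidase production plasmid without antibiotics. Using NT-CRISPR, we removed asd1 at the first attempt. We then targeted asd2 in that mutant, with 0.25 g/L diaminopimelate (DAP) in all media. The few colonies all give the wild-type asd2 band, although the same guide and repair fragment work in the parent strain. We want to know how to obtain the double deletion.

Colonies on an NT-CRISPR plate have passed two filters. First, Cas9 kills cells that retain the target, apart from rare escapers. Second, the survivors must divide, which requires DAP for their walls. Thus

colonies = viable edited cells + unedited escapers.

In the parent, cells losing asd2 still make DAP through Asd1, so the first term is large. In our asd1 mutant, the same edit leaves only the DAP in the medium. If they cannot use it, the first term vanishes and we see only escapers, as we do. Added DAP does not appear to rescue this species, so the E. coli routine of deleting now and complementing later stalls. Another editing method would produce the same inviable cell.

To restore the first term, Asd must already be coming from a plasmid when asd2 is lost.

1. We count the isozymes. There are two active ones, so removing asd2 is the critical step.
2. We add constitutively expressed asd1, which suffices for growth, to the beta-galactosidase plasmid. We choose an origin and temporary marker compatible with the NT-CRISPR plasmid.
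3. We check that the construct contains neither the asd2 guide target nor the repair arms, and transform it into the asd1 mutant.
4. We repeat the edit and plate on LB with the usual salts and both antibiotics. An empty-vector strain goes through the same edit with DAP.
5. We amplify both loci from beyond the arms and sequence them to establish that no chromosomal copy survives. We skip replica plating for DAP dependence, because correct clones make their own.
6. We cure the NT-CRISPR plasmid, stop antibiotics and follow plasmid retention for as many generations as a production run takes.

Poor import is a plausible but unmeasured explanation, and success is not guaranteed. If deletions appear only in the complemented strain, failed chemical rescue is the likely reason for our earlier plates.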